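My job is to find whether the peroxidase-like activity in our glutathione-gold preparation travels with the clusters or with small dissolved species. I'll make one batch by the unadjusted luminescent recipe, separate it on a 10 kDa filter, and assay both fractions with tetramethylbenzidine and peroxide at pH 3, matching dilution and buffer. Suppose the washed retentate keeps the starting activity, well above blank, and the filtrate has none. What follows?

This recipe was meant for light emission, and a method tuned for one trait can shortchange another. Indeed, growth near pH 2 gives about a thirtieth of the catalytic rate obtained by growing at pH 10. That would mislead me if I were asking how active such clusters can be.

But I'm only locating the activity within one batch. Both fractions share a synthesis, and the supposed signal is clearly measurable. A weak catalyst can answer that question, so I could conclude that this preparation's activity stays with the retained cluster fraction. There's no reason to add base before heating. I'll make the batch as planned, keep the assay acidic, and compare blank-subtracted initial slopes at 652 nm.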